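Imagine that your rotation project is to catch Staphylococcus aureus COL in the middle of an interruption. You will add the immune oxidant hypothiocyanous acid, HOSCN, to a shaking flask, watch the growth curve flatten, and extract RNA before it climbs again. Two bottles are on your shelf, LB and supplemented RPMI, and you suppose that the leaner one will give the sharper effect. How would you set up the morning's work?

The delay you get from a dose of HOSCN depends on the medium. In LB, roughly 135 µM buys you an hour and 250 µM buys two, after which the cells grow at their usual rate. Put that same 250 µM into supplemented RPMI and you see no notable pause. We don't know why, but the bottle you picked to protect your oxidant would make it look inactive. So take down the LB, grow to mid-log phase, an OD540 of 0.5, add 176 µM freshly made HOSCN, and collect your RNA half an hour later.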